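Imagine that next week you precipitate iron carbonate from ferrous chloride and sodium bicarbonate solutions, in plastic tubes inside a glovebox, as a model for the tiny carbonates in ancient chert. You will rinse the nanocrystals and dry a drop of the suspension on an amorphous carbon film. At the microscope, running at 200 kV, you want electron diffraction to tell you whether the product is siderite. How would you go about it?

You record a low-dose pattern and index it straight away. To see why that is enough, ask what the electrons pass through.

When siderite is enclosed in chert, they also pass through crystalline quartz. The quartz contributes its own spots, and electrons diffracted by both crystals contribute more. That is when people consider waiting for the quartz spots to fade under the beam, while checking that the carbonate survives. But your crystals come from solution and lie on amorphous carbon. The film gives only broad, diffuse rings. There are no host spots to remove, and waiting would simply add dose to your product.

So here is the procedure. First, calibrate the camera length with a standard such as gold, using the lens settings you will use for the sample. Second, transfer your grid with as little air contact as you can, because fine siderite can oxidize. Third, set the eucentric height and focus on a patch you do not need. Fourth, move to a fresh, thin group of crystals, insert the selected-area aperture and record with a weak, parallel beam. Take a pattern from bare film as well, so you know the background.

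Now measure each ring's radius. The spacing is the calibrated camera constant divided by that radius. Compare the whole set with a siderite reference, whose strongest powder line lies near 2.8 Å. If you get separate spots from a single crystal, check the angles between them too. Repeat in several grid squares, and treat any leftover reflections as a possible second phase. Collect X-ray spectra last to confirm the iron, remembering that the film contributes to the carbon peak.

For this grid, then, we will index the first pattern from each fresh area.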